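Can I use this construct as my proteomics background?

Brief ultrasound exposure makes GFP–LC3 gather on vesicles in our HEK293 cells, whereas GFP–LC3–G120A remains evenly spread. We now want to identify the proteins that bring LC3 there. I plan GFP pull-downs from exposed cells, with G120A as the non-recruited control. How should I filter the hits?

Most people would discard everything that also binds G120A, but that could remove the very recruiter you want. The mutant may look inactive only because the cells' own lipidated LC3 is preferred at those vesicles. First express each construct separately in parental cells and ATG5 knockouts verified to lack LC3-II. Count vesicle-associated puncta, subtracting each combination's sham baseline. If both constructs respond in knockouts, recruitment can occur without lipidation, so keep shared binders and use GFP alone as background. If neither responds there and the vesicles still form, your filter is defensible.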